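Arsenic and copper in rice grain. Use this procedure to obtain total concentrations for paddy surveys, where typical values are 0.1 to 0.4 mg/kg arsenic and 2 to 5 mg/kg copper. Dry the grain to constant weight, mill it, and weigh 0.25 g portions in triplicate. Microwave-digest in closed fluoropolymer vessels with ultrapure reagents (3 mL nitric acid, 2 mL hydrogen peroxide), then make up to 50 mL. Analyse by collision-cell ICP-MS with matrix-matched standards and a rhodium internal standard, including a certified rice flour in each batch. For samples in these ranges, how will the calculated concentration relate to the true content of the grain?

The figure to notice is the 200-fold dilution. Taking 0.25 g to 50 mL puts arsenic at 0.5 to 2 µg/L and copper at 10 to 25 µg/L in the measured solution. At these levels it is reasonable to ask whether the reagents, vessels or instrument could contribute enough to inflate the result.

To raise the lowest samples by 10%, that contribution would have to reach 0.05 µg/L arsenic or 1 µg/L copper. With ultrapure reagents and clean fluoropolymer vessels, rough background levels are 0.01 µg/L or less for arsenic and 0.1 µg/L or less for copper. These correspond to about 0.002 and 0.02 mg/kg in the grain, or 1 to 2% at the bottom of the ranges and less higher up. That is within ordinary analytical scatter, and batch contamination large enough to matter would show as a high result for the certified flour.

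The rest of the procedure supports full, accurate recovery. Closed-vessel digestion releases both elements and prevents volatile losses. The collision cell suppresses argon chloride interference on arsenic at mass 75, matrix-matched standards account for the digest's effect on sensitivity, and rhodium corrects for drift. Drying to constant weight removes differences in moisture, while milling makes the small portions representative.

The calculated concentrations should therefore closely match the true total contents, typically within roughly 5 to 10%, with no important upward bias. Multiply the solution concentration in µg/L by 0.2 to obtain mg/kg dry weight, adjusting for the exact mass taken. For example, readings of 1.0 µg/L arsenic and 15 µg/L copper give 0.20 and 3.0 mg/kg. Report the mean and standard deviation of the three portions, together with the batch's recovery for the certified flour.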